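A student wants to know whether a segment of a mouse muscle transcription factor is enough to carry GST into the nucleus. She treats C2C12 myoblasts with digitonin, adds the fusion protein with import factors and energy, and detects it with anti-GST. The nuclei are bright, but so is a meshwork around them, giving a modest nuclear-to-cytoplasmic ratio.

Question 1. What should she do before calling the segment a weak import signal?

She should repeat the reaction with 0.01% Triton X-100 present, since fusion protein adhering to leftover cytoplasm inflates her denominator.

Question 2. Would 0.1% BSA be a wiser choice?

No. That may block too little, and even 1% BSA appears slightly less effective. Triton this dilute can leave nuclei importing and antibody-tight.

Question 3. Support for this is limited, so how can she check it in myoblasts?

She should compare background with Triton, 1% BSA and neither, then apply anti-PARP to parallel coverslips without staining detergent. Only a 0.25% Triton control should show labelled nuclei.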